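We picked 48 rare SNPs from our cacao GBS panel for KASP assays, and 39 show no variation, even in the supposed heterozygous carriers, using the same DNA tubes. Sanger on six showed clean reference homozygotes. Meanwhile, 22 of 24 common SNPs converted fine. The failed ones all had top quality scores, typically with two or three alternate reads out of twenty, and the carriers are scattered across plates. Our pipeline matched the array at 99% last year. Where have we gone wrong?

Those 39 are almost certainly false heterozygote calls at invariant sites. Two or three alternate reads in twenty suggests PCR or systematic sequencing error, which some callers give top scores, so a stricter quality cutoff won't help. Each such site looks like a rare SNP, so selecting rare SNPs enriches for these, whereas the array tested established, mostly common variants and would miss the problem.

Before ordering more assays:

- Require a carrier with allele balance of 0.3 to 0.7 and at least five alternate reads. Check that this separates your nine successes from the failures.
- Try a second caller, such as GATK or bcftools, and see whether it drops the 39 and keeps the nine.
- Inspect failed sites for excess depth or poor mapping, and mask likely paralogues.
- Favour alleles seen in independent libraries, then Sanger a handful of the new candidates.

Rerun any diversity analyses that relied on rare variants after refiltering.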